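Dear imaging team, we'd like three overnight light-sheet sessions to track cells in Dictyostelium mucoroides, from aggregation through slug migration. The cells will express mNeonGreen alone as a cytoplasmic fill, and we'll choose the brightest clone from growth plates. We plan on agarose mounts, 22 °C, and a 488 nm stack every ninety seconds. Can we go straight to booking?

Thanks for the details. Your clone will earn its place while feeding, but the recording requires its label to outlast a developmental transition. Cells entering a new program often break down a different set of proteins, and what lies at the end of a protein chain can influence whether it is spared.

Your fill has nothing attached to either end. If it were cleared as slugs formed, tracks would drop out halfway through the night. We would naturally blame bleaching or tissue depth, and could spend all three sessions adjusting the microscope while losing the stage you care about.

In D. discoideum, mNeonGreen with an unblocked C-terminus can look fine during growth and be almost absent from slugs, probably because it is degraded. Labs have had differing results, and I can only suspect the same in your species, so please run a short check first.

Put Achilles into the same vector under the same promoter. This yellow protein stays bright in D. discoideum slugs and works with our 488 nm laser and GFP filter. For a fusion I might suggest mNeonGreen followed by its partner, but for a plain fill Achilles is the better starting point. Bring growing cells and about ten previously unimaged slugs of each line. We'll measure fronts and rears at fixed settings, subtract background, and divide each line's slug median by its growing-cell median. If mNeonGreen retains far less than Achilles, book the nights with the Achilles line.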